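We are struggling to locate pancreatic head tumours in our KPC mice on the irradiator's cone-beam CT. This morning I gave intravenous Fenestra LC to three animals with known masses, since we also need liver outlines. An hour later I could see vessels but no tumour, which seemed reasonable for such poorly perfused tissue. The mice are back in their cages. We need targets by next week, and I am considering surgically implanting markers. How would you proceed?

Before arranging surgery, put those same mice back on the scanner tomorrow morning, with no further injection. Your first scan was too early to judge uptake. Although Fenestra LC targets the liver, it also gathers gradually in spontaneous KPC tumours, and by about 24 hours it can bring parts of them up to liver brightness.

Reasonable settings are 60 kV, 0.8 mA and 1440 projections, which cost roughly 6 cGy per scan. Search the pancreatic head for a blotchy mass, using anatomy to separate it from the adjacent liver lobes. Some of it may be no brighter than kidney, so draw the whole outline by hand. Next week, see what contrast remains before giving more, as the border can still be enhanced on day six.

Support for this is limited and qualitative, and diseased pancreas nearby might enhance too, so compare each location with ultrasound. If a mass stays unclear, inject 250 µl of iohexol intraperitoneally and scan at about eight minutes to outline the mass that ultrasound identified.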